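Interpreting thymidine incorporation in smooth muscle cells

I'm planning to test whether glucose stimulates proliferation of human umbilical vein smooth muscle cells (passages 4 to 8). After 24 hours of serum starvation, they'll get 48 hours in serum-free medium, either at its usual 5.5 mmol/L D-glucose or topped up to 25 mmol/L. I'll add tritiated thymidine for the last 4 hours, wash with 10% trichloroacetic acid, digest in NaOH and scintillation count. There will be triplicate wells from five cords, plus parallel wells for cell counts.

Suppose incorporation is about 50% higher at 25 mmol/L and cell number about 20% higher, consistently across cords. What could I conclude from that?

My first thought is whether the extra label really means extra DNA synthesis. Glucose could alter thymidine transport or the endogenous nucleotide pool, changing counts without changing division. But that would not produce 20% more cells in parallel wells. Better survival in serum-free medium could contribute to the cell count, but would not readily explain incorporation rising more than cell number. Dividing 1.5 by 1.2 gives roughly 25% more incorporation per cell, and a modest accumulated gain in number is what I would expect from slowly cycling cultures over 48 hours.

Next I wonder about osmolarity, since there is no matched control. The additional glucose contributes 19.5 mOsm/L to a medium of roughly 290, a rise of about 7%. To overturn the reading, that small shift would have to drive most of the growth response. Cells compensate for volume changes of this size fairly quickly, and stronger hypertonicity generally slows the cell cycle. A small osmotic contribution is possible, but it is an unlikely explanation for both increases.

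I also ask whether the control cells might simply run short of glucose. As a rough estimate, 50,000 cells using 0.3 pmol each per hour would consume about 0.7 micromoles in 48 hours, against 5.5 micromoles in a millilitre of medium. At ordinary densities and volumes, they would have plenty left.

So I would conclude that raising glucose to 25 mmol/L stimulates DNA synthesis and modestly increases proliferation of these cells under serum-free conditions, with the 20% figure being the better measure of net growth. The result would not identify the mechanism. If you want to state explicitly that the effect is independent of osmolarity, add 5.5 mmol/L glucose plus 19.5 mmol/L mannitol, which I would expect to stay close to the control.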